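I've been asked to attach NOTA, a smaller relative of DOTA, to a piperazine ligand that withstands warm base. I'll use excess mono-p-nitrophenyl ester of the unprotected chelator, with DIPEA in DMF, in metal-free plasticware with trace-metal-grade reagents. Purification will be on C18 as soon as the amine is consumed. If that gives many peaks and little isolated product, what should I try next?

Stray metal complexes are the usual suspects with a chelator, but the metal-free setup makes them an unlikely explanation.

What I notice is that I'd be treating the disappearance of one reactant as proof that the product is in its final form. A molecule with spare functional groups can be coupled correctly and still carry temporary baggage. Each version runs separately, so the yield looks low even though the difficult bond has been made.

DOTA's p-nitrophenyl ester can behave like this. Its conjugates can bear one to three extra p-nitrophenyl groups, presumably as esters of the remaining acids, and heat turns them into the plain conjugate. Their origin is unknown, so for NOTA I have only a suspicion. It would have two spare acids, which suggests up to two extra groups. If so, a shallower gradient would merely help me discard recoverable material more cleanly.

My next move would therefore be to search a fresh crude mixture for later peaks at 121.02 and 242.04 above the product mass. If they're present, I'll borrow the DOTA treatment, 70 °C for 3 hours before any evaporation or acid, and apply it to an aliquot. A successful test should show those peaks shrinking while the product grows, without new degradation peaks. Only then will I heat the remainder in the same way and take it to HPLC.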